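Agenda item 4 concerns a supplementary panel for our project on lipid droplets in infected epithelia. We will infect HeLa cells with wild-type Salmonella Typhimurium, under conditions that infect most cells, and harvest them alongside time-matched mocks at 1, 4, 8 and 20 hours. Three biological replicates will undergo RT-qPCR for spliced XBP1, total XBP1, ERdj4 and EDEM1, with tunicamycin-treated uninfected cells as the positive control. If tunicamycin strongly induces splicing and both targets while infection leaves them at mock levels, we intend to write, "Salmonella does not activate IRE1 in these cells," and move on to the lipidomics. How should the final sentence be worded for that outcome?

The measured quantities are population averages of spliced XBP1 and two downstream transcripts, whereas the proposed sentence concerns the state of IRE1 itself. As a test of the splicing branch, the design is sound. Total XBP1 separates splicing from transcript abundance, time-matched mocks account for culture age, and tunicamycin shows that the cells and primers can report a response.

Dilution by uninfected cells is a small concern because most cells are infected. A response confined to the minority carrying rapidly replicating cytosolic bacteria could be missed, as could a brief pulse between harvests. However, four times spanning early and late infection, with downstream transcripts that can outlast a pulse, make a large, sustained splicing response unlikely.

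The weaker link runs from absent splicing to inactive IRE1. IRE1 is both a kinase and an endoribonuclease, and its outputs need not move together. Phosphorylated IRE1 can signal through TRAF2 and JNK, and its nuclease can degrade other RNAs, neither of which this panel measures. ERdj4 and EDEM1 lie downstream of spliced XBP1, so their agreement corroborates the same branch without testing the others. Moreover, the positive control uses uninfected cells and cannot show that splicing remains possible during infection. An IRE1 that was never engaged and one whose XBP1 output was blocked could give identical results.

This distinction matters for the project because IRE1-dependent RNA decay can affect lipid metabolism. The broad sentence would risk excluding a mechanism relevant to the lipidomics. Nothing here shows that such activity occurs, and a supplementary panel needs no further experiments if its claim matches the measurement.

Write, "Under these conditions, Salmonella infection did not detectably increase XBP1 splicing or ERdj4 and EDEM1 expression in HeLa cells at 1, 4, 8 or 20 hours." That statement would be well supported, although IRE1 activation itself remains undetermined. Then proceed to the lipidomics.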